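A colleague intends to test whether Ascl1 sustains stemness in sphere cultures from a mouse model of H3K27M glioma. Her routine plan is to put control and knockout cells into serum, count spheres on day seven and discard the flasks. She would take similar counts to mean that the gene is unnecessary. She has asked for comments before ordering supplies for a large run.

Sphere counts in serum reflect early attachment and, in some lines, later regrowth. Human DIPG-XIII cells attach with or without ASCL1, but after two to three weeks of increased death, only controls produce spheres again. Her mouse cultures might do likewise, so matching counts on day seven cannot show that Ascl1 is unnecessary.

She should postpone the large order, carry a few flasks through the die-off with their floating cells, and count at four to five weeks. If controls remain sphereless at around ten weeks, she should use another readout.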